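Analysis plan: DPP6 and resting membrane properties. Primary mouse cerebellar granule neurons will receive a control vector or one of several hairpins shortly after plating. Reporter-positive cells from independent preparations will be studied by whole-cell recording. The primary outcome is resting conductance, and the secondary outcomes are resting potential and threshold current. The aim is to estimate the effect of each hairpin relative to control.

An estimate taken as soon as the reporter brightens could misclassify an effective hairpin as inactive. These neurons are still changing electrically at 8–10 days, and age-matched controls cannot supply an effect that develops later. The primary analysis will therefore use only interleaved recordings from days 14–18 after plating. Controls must show strong repetitive firing and no daily trend in resting potential or input resistance. Because support for this timing is limited, a pilot at days 10, 14 and 18 will check the window beforehand. Shortfalls in cell numbers will be met with additional preparations.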